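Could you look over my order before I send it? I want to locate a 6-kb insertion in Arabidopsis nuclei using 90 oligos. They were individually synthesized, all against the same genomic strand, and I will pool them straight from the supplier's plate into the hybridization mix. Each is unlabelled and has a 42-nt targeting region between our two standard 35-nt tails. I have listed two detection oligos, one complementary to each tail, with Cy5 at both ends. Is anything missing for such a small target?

Order the two secondaries you have listed. Extra ones are needed when a probe is used as double-stranded PCR product, because the second strand also hybridizes and displays the reverse complements of both tails. That makes four sites to cover. Your oligos go directly from synthesis into the mix, so they are single-stranded and share just two sites. Two further secondaries would have no tails to bind.

Make each secondary a 33-mer, leaving the 2 nt beside the targeting region uncovered to give the dye room. Premix the pair as a 10 µM working solution. Start with about 1 µL of this alongside your probe in 18–20 µL of standard formamide, SSC and dextran sulfate mix. Denature the mixture, apply it to the denatured slide, incubate overnight at 37°C and wash normally.

With no dye on the primary oligo, each can carry at most four dyes. Whether that reveals your insertion depends on the preparation, so include nuclei lacking the insertion, image them at the same exposure and adjust amounts against background.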